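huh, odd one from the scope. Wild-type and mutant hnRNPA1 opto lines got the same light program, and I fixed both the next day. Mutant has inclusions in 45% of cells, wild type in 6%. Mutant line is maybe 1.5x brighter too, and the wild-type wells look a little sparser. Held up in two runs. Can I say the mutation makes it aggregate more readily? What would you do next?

Not yet, although it's promising. Light-induced clustering depends steeply on concentration, so 1.5 times more protein could produce that gap by itself. For now, you can say that the mutant line has more cells with inclusions the next day.

Start with the images you already have, provided the settings match and they aren't saturated. Measure background-subtracted mean fluorescence over each whole cell, bin by brightness, and plot the fraction with inclusions for each line, keeping the runs separate. If the mutant stays higher at matched brightness, the mutation is probably contributing. If both fall on one curve, expression explains it.

Then do a third run, imaging the same cells before and after light, since inclusions distort brightness measurements. Include dark wells and score blind. Count cells at both times too, because the sparser wild-type wells could reflect either lighter seeding or the loss of cells with inclusions. If expression barely overlaps, sort for matched brightness, and if these are single clones, confirm in independent clones or pools.

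I'd also image just as the light goes off and a few times afterward. A next-day endpoint can't distinguish inclusions that form more readily from those that dissolve more slowly.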